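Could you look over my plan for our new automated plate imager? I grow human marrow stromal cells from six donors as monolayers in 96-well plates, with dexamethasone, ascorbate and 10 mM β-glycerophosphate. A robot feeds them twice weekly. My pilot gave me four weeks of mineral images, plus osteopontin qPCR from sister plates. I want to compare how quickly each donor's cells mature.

Replace β-glycerophosphate with 3 mM sodium phosphate, diluted 1:100 from a sterile 0.3 M stock at pH 7.4. Even with robotic feeding, release from β-glycerophosphate varies with donor and culture age, and free phosphate drops at every feed. Phosphate itself shifts osteopontin, so your curves partly reflect dose.

Acid-extract the final wells and measure calcium and phosphate colorimetrically. A molar ratio well below bone's 1.63 flags probable precipitation that images and infrared spectra can miss. Results differ between labs, so assay spent medium to confirm that phosphate stays steady.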